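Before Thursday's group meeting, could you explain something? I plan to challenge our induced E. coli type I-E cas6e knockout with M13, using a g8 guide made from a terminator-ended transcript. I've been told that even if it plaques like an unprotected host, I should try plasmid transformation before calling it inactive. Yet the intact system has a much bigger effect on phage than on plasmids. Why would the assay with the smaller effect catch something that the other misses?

The cause is unsettled, but the gap is real. Without Cas6e, this system can give no protection against M13 plaques and still cut target-plasmid transformation about tenfold. One possibility is that a plaque's repeated infection cycles mask weak interference, whereas a colony starts from one transformed cell. Another is that phage replication outruns scarce guide-loaded Cascade in the first infected cell. A target-specific drop shows activity either way.

Keep your guide construct, since it needs no processing. Prepare three plasmids compatible with it: empty vector, the g8 protospacer with a functional PAM, and an escape version with one protospacer mutation that abolishes targeting. Induce knockout and parent before making them competent, starting with 1 mM each of IPTG and arabinose if your promoters use them. Electroporate 10 ng of each plasmid separately, select for it, and calculate colonies per microgram in at least three repeats.

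Expect the parent to lose roughly 100-fold on the target. If the knockout also drops on the target alone, tell your group that it interferes without Cas6e, however many plaques it allows.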